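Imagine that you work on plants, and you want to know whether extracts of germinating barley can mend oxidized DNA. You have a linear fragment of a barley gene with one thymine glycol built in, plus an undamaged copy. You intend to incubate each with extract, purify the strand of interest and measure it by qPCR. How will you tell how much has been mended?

You could ask the polymerase to cross the damage, but every successful crossing looks like mending. In a synthetic hairpin, you get better rejection, up to about fiftyfold, by covering thymine glycol with a primer whose tip lies one base past it.

For barley DNA, treat that as your starting candidate. Number the lesion zero, and try tips at minus one, zero, plus one, plus two and several bases back. Use Taq without proofreading, ramp the annealing temperature down, and load damaged and undamaged DNA equally. Then keep whichever primer separates them most while amplifying good DNA well.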